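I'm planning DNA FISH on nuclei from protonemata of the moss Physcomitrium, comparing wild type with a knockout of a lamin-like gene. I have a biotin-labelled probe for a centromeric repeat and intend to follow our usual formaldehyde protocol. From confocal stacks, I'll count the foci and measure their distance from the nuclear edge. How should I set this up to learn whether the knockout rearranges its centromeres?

A FISH focus appears when enough probe pairs with DNA in a fixed nucleus to outshine background, so your counts depend on preparation as well as biology. In Marchantia lacking the lamin-like protein NMCP, routine formaldehyde fixation hides a male sex chromosome repeat that stays visible in wild type. Using 0.1% restores detection.

Is that sure to work in moss? No. The effect is known for one repeat in that mutant, so test it first.

Divide one harvest of each genotype between your usual concentration and 0.1% formaldehyde (125 µL of 16% stock in a final 20 mL). Match time and temperature, then isolate nuclei. Hybridize and image everything together with a no-probe control. Score the pattern and the fraction of intact nuclei with signal.

Should the knockout stay blank, probe chromosome spreads beside wild type before suspecting repeat loss. Keep your protocol if both genotypes label well and 0.1% adds nothing. If 0.1% uncovers missing or broader signal, with intact DAPI outlines and a normal wild-type pattern, adopt it for both.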